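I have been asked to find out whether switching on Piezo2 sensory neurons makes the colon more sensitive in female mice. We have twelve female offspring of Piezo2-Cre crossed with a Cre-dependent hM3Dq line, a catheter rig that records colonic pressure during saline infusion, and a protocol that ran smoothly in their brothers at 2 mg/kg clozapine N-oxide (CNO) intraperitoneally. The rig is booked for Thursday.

Thursday is off. These females express hM3Dq throughout the Piezo2 lineage, and their brothers' dose can kill them, possibly through lung afferents. I cannot titrate my way out, since labored breathing appears above roughly 0.01 mg/kg, and intrathecal dosing causes it too.

I need the receptor confined to colonic afferents, starting with Piezo2-Cre mice without the hM3Dq allele. I will dilute about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject four sites in the colonic muscle, along 1 cm, about 3 cm from the anus. After two months I will record a baseline, give 2 mg/kg CNO intraperitoneally, and record again within one to two hours. The evidence comes from one laboratory, so I will watch the first animals' breathing closely. Afterward, mCherry should be present in T13–L2 and L6 ganglia and absent from L4.

I also need males as positive controls, with separate analyses and a sex-by-treatment test. Well-labeled females may simply not sensitize, and that would be no reason to give more CNO.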